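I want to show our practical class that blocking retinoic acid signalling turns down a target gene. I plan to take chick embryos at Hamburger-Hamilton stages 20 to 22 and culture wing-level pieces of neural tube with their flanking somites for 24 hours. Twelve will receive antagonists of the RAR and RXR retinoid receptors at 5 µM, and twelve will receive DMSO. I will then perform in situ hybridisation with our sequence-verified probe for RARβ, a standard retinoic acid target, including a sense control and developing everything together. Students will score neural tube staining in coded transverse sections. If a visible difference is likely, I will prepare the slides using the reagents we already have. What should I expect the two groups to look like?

A visible difference depends first on the controls keeping RARβ switched on once they leave the embryo. Retinoic acid can leak into the medium or be broken down, so an isolated piece of tissue might fade without any drug. Your pieces bring their supply with them, however. The synthesising enzyme RALDH2 is present in the neighbouring mesoderm and is appearing in wing-level motor neurons at these stages, so the DMSO group should keep signalling.

The antagonists then have to reach the neural tube. They are lipophilic, and some will be lost to plastic or any protein in the medium. But such compounds generally act at nanomolar to submicromolar concentrations, so even a tenfold loss would leave a useful 500 nM. Small molecules cross a few hundred micrometres of tissue within minutes to hours, leaving most of the day for inhibition.

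Could transcripts made before treatment hide the effect? RARβ is a direct target with a strong retinoic acid response element, so transcription should drop promptly. Even if the message had a half-life as long as eight hours, only an eighth of the starting pool would remain after 24 hours. Incomplete blockade may leave some staining, but that should not erase the contrast.

At the staining step, developing everything together gives both groups the same time to accumulate colour, and the sense probe shows the background. Coding protects the scoring, while twelve embryos per group should keep an occasional damaged piece or oblique section from obscuring the pattern.

You should expect clear neural tube staining in the DMSO group, probably uneven across the section, and noticeably weaker staining in the antagonist group, with some pieces close to background. The sense control should be essentially blank. A few specimens may overlap, but I am fairly confident that your students will see the difference, so go ahead and prepare the slides as planned.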